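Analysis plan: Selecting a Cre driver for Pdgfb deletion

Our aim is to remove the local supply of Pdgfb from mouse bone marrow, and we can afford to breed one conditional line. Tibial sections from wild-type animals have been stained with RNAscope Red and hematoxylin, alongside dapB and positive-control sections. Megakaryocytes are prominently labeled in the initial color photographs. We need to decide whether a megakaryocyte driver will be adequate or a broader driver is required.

A choice based on the color photographs could commit us to a knockout that leaves other sources intact. Megakaryocytes remain conspicuous in brightfield, whereas dots in small neighboring cells can disappear against densely stained nuclei.

We will therefore reimage the existing slides through a TRITC/Cy3 filter, where the red product itself fluoresces, before ordering mice. Matched brightfield images will supply cell outlines, and fluorescence will supply dot counts. Border dots will remain unassigned, and diffuse or green-channel signal will be treated as suspected autofluorescence.

Identically imaged dapB sections will define intensity, size and dot-number limits that fewer than 1% of control cells exceed. We will classify cells as "not detected" only when fluorescence is below these limits and the positive control confirms RNA preservation.

Because masking is unmeasured for Pdgfb, we will divide fluorescence-only positives by all fluorescence positives in each class. Prevalence and brightness will be tabulated separately. If expression outside megakaryocytes is widespread across reasonable thresholds, we will identify those cells with markers and choose a driver that covers them.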